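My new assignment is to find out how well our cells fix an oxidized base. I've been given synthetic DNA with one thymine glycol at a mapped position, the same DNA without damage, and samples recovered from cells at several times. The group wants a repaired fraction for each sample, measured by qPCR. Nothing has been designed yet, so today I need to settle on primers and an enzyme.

I can't count on the lesion stopping an approaching polymerase, because some copies get through. I'll have the primer itself span it, pairing A with the thymine glycol and ending one nucleotide later. That hinders extension more than ending before or opposite it, costing unrepaired molecules about five to six cycles. I need Taq without proofreading, or that advantage falls to roughly one. Since this ranking may depend on sequence, I'll test endpoints from one before to two past the lesion on both pure DNAs.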